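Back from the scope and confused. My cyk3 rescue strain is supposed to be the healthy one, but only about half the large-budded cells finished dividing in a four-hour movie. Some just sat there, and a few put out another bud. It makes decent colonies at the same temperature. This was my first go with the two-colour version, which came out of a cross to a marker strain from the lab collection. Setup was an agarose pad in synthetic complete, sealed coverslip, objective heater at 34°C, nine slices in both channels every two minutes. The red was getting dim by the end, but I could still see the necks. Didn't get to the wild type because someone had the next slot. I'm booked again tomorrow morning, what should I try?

My best bet is phototoxicity. You took over 2,000 exposures per field, the red was bleaching, and cells can stall well before the signal disappears. Next come the sealed pad and its real temperature, then the new strain itself. Rebudding without division makes the strain worth checking, and decent colonies don't exclude a cytokinesis defect.

Tonight, start the two-colour strain, its pre-cross parent and a wild type (ideally with both tags), diluted to be in log phase by morning. Then try this:

1. Put all three on neighbouring pads on one slide so the controls run together. Use fresh, thick pads with 2% glucose, seed sparsely and leave an air space. Check the sample temperature with a probe if you can.
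2. Image most fields gently, with five slices every four to five minutes, about a quarter of the power and 2 × 2 binning.
3. For each strain, keep one field at today's settings and a distant one in brightfield only.
4. Keep flasks shaking at 34°C for the same four hours. Fix, sonicate briefly and count chains or extra buds in 200 cells each.

If only the heavily illuminated cells fail, it's the light, and the gentle movies may already be usable. If even wild type stalls in brightfield, suspect the pad or heater, and move to a concanavalin A-coated glass-bottom dish with plenty of medium. If both rescue strains form chains in flasks, the rescue is only partial at 34°C, so try 30°C.

If only the two-colour rescue strain fails in the flask, suspect a tag or something inherited in the cross. Confirm the rescue allele, then compare several sister spores with and without each tag. If W303 is involved, check BUD4 too, since stocks differ and it affects septin ring stability.

When scoring, follow cells that bud during the movie and time ring constriction or septin splitting, because divided cells often stay touching on a pad and can look like rebudders.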